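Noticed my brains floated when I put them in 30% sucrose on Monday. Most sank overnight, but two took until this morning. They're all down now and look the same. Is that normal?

Yes, that's normal. Fixed brains float at first because 30% sucrose is denser than the tissue, and they sink as it soaks in. Mouse brains usually take one to three days, and small differences in size, fixation or trapped air are enough to explain two stragglers. Now that they're all down, you can treat them the same.

You can freeze them today or leave them at 4°C for a few more days. If it will be much longer, add 0.02% sodium azide to stop anything growing. When you're ready, blot off the surface sucrose, freeze on powdered dry ice or in OCT, and store them tightly wrapped at −80°C so that they don't dry out.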